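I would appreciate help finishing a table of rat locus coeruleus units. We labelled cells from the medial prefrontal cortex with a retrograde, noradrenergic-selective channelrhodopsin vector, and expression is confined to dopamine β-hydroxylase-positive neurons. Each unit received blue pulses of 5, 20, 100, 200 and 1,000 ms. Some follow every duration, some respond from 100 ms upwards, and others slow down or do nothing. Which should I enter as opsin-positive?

Both of your excited groups can go in as positive. For each unit, subtract the spike count in the second before each 1,000 ms pulse from the count during it. Require a consistent increase, supported by a paired permutation test at a preset level such as p < 0.01, and check that spike shape matches between light and darkness.

Enter suppressed and unaffected units as untagged if neighbouring responses show they were lit. Save "ambiguous" for doubtful isolation, erratic responses or uncertain light delivery. Give latency and jitter their own descriptive columns.

Keeping only the fast group might look safer, but expect it to remove a third to a half of light-excited cells and favour high expression. A cell with little opsin simply needs longer to reach threshold. The usual worry is that another neuron drove it, but stimulating these noradrenergic cells seems to quieten unlabelled neighbours.

That evidence comes from slices of young rats, and findings elsewhere are not uniform. Check it with opsin-free controls and, for identities that matter most, collision tests from prefrontal cortex in your next recordings.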